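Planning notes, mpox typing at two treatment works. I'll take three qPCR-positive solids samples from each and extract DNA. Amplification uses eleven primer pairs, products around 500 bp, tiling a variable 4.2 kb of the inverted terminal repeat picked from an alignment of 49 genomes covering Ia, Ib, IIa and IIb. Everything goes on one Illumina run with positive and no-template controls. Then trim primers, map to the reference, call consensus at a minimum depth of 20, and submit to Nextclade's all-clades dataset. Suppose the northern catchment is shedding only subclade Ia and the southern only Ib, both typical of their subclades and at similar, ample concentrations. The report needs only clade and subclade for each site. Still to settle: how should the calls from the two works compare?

The straightforward expectation is that both works return clade I, with the northern samples called Ia and the southern samples Ib.

The possible weakness is that 4.2 kb is only about 2% of the genome, so most distinguishing mutations will go unseen. That would matter if Ia and Ib were identical across the window, or if the local viruses lacked their subclade's usual markers. However, this stretch was chosen for its variation from an alignment containing all four subclades, and both viruses are typical. A few consistent differences are enough for a subclade call. Nextclade treats unsequenced positions as missing and places the sample using the bases available. Ample template should give depth well above 20, and with one subclade per catchment there is no mixture to blur the consensus. The resolution lost would matter for tracing transmission chains, which the report does not need.

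The expected reading holds. All three northern samples should be reported as clade I, subclade Ia, and all three southern samples as clade I, subclade Ib.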